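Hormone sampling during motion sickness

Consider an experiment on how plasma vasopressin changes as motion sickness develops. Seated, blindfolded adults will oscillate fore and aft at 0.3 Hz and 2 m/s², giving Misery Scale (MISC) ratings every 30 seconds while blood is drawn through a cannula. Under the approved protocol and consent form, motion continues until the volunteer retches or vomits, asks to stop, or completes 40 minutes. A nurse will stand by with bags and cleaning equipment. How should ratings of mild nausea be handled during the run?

The deciding detail is that vomiting is already an agreed end point, with a nurse equipped for it. A rating of 6, mild nausea, can therefore be recorded like any other.

That rating becomes a problem when investigators stop there and assume that nobody will be sick. With motion of this kind, around a quarter of adults attending several sessions have an episode of retching or vomiting within half a minute of calling a stop at 6. A team that counted on a margin is then caught without supplies, and its volunteers without warning. Here, neither the consent nor the preparation depends on any such margin. Ending the ride at 4 or 5 would only discard the later stages of sickness that the blood samples are meant to describe.

Use the ordinary procedure. Log each rating and blood draw on the same clock, note the time of any retching or vomiting, and honor a request to stop at once. When a volunteer reports 6 and is willing to go on, write it down and continue to the approved end point.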